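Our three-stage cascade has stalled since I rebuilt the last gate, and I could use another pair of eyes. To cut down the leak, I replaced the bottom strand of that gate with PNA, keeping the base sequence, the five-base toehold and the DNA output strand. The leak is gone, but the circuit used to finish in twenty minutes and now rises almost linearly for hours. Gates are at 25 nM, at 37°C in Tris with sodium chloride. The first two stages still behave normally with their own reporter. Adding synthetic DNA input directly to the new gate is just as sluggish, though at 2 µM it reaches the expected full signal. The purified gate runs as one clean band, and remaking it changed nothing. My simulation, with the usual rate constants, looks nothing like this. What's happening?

Most likely the gate is fine and its five-base toehold is too short for PNA. DNA rate constants don't transfer: all-DNA displacement levels off near six toehold bases and 10⁶ per molar per second, but on PNA it is much slower and keeps improving out to ten bases, probably because the input must break strong PNA/DNA pairs. That would explain both the lost leak and the lost speed. Full signal at 2 µM shows that the output can be released, and a nearly linear rise is what the start of a slow reaction looks like.

I'd consider these causes, in order:

- The toehold is too short. Go to ten bases, extending the input to match and checking that the upstream gate still hides the extension.
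- Branch migration is limiting. Put one mismatch in the output, at the toehold end, that the input repairs. This needs only new DNA, though some leak may return.
- The toehold is folded or buried, especially if it is purine rich or self-complementary. This calls for a new toehold sequence or solubilising lysines.

First, titrate synthetic input from 100 nM to 2 µM against 25 nM gate and fit each curve to an exponential. If the observed rate is proportional to input, the slope is the constant your simulation needs. Hours at 25 nM suggests around 10³ per molar per second, whereas you need 10⁵ or more. Even ten bases may fall severalfold short of that, depending on sequence and salt, so you may also need higher concentrations. If the rate levels off, a step after binding is limiting, and the mismatch is the better fix. Use low-binding plastic, since PNA sticks.

Before buying more PNA, shorten the output by three to five bases at the toehold end, provided the duplex stays stable at 37°C. This lengthens the toehold for free, whereas a shorter duplex alone does little. Test the shortened and mismatched outputs alongside no-input controls, and check that they still trigger your reporter.

If none gives enough speed, return to the DNA gate with two- or three-base GC clamps, purified strands and gel purification of the annealed complex.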